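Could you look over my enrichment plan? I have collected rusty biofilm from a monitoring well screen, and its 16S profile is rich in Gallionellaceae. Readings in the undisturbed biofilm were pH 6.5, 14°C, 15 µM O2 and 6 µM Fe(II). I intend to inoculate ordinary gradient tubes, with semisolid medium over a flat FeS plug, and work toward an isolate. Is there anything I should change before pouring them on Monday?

Pour them as planned. Semisolid tubes typically offer about 10–30 µM O2 and several micromolar Fe(II) at the growth band. That becomes a problem for mats living at around 100 µM of each, which call for liquid medium and an FeS-free shelf where sinking cells still receive oxygen. Your biofilm lives at 15 µM O2 and 6 µM Fe(II), so the ordinary tube already resembles its habitat.

Prepare medium with the well's major ions, pH and alkalinity. Set the plug, add the semisolid overlay and leave air above it. Inoculate serial dilutions of biofilm, keep several tubes uninoculated, and incubate everything in darkness at 14°C. The gel will hold the cells at the depth where they grow.

Look for a sharp orange band that differs from the rust in the blanks, and confirm cells by microscopy. Carry the most dilute positive tube through three or four further dilution series. Finally, test for heterotrophs, which agarose may support, and compare the isolate's 16S gene with your well profile.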